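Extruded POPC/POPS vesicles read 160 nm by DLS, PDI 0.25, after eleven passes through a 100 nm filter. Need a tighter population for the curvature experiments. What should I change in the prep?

I'd add freeze-thaw cycles and more passes, since that size and PDI suggest leftover large or multilamellar vesicles. Hydrate a well-dried film at 1 to 2 mg/ml for 30 to 60 minutes, freeze and thaw five to ten times between liquid nitrogen and warm water, then extrude 21 to 31 times. Room temperature is fine for these lipids. Finish on the side opposite the loading syringe, which retains unextruded material. Expect about 110 to 130 nm with a PDI near or below 0.1.

If there was little resistance, suspect a torn or badly seated filter. Reassemble with a fresh polycarbonate membrane and supports, or stack two membranes. If it was very stiff, pre-extrude through 200 or 400 nm.

Aggregation is the other candidate, because calcium and magnesium can cluster PS vesicles. Use buffer without them, with 0.1 to 1 mM EDTA if your assay allows it.

To tell these apart, measure immediately and a few hours later at about 0.1 mg/ml in filtered, matching buffer. Growth suggests aggregation, erratic spikes suggest dust, and a stable broad peak points to extrusion. A ten-minute spin at 15,000 g can remove large stragglers.

For higher curvature, continue through 50 and 30 nm filters, or sonicate and ultracentrifuge for the smallest vesicles. Report measured diameters, because small pores give vesicles well above their nominal size.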